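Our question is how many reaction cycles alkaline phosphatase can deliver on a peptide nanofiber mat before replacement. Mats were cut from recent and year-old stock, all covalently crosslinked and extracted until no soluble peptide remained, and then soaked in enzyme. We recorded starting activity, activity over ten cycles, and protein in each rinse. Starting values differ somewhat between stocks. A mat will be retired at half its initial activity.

A standard reuse analysis is appropriate. Stock age can mislead when enzyme encounters inhibitory peptide monomers, because older material may already be partly assembled. These mats were crosslinked and freed of soluble peptide before loading, which excludes that cause.

We will divide each mat's activity at every cycle by its starting value, plot the decline by stock, and use rinse protein to assess leaching. Service life will be the last cycle above one half, summarized across independent mats. Any mat still above that threshold at the end will be reported as lasting at least ten cycles.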